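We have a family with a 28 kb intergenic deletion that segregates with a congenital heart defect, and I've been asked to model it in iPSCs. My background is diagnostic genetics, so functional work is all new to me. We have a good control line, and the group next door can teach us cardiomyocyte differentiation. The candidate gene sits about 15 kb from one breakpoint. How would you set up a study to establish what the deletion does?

I'd engineer the deletion into your control line and ask whether it changes the candidate's expression during cardiac differentiation, since enhancer loss is the leading hypothesis. First check fetal heart chromatin data for enhancers and CTCF sites, and find a heterozygous transcribed SNP in your line's candidate gene.

Use Cas9 RNPs with two flanking guides, keeping three heterozygous and three unedited clones. Confirm junctions, copy number, karyotype and SNP phase. Learn differentiation meanwhile, and allow nine to twelve months overall.

Run three independent differentiations, sampling around days 0, 3, 6, 15 and 30, because the effect may be confined to progenitors. Measure the candidate and its neighbours by RT-qPCR, and differentiation efficiency by troponin T staining.

Allelic imbalance specific to deletion clones is your strongest evidence. If nothing changes, consider endocardial or neural crest cells.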